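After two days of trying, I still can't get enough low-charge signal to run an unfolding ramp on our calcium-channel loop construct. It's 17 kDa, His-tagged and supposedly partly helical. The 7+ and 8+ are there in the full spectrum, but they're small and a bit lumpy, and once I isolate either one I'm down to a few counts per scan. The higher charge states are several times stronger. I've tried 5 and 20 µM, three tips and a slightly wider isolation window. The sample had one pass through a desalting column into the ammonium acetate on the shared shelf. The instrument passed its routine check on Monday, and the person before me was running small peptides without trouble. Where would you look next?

I would look at the sample cleanup and buffer first. Lumpy low charge states usually mean adducts, which collect on those ions and spread their signal beyond your isolation window. One desalting pass often leaves salt from a His-tag purification.

- Zoom in on the 7+. Spacings of 22 or 38 Da in mass indicate sodium or potassium (calcium also gives 38), and about 57 Da suggests nickel. Make fresh ammonium acetate in plastic and exchange twice more, adding 1 mM EDTA beforehand if you see divalent metals. Finer tips also help.
- The construct may simply be mostly disordered, favouring high charge. Check the shelf buffer's concentration and look for oppositely charged stretches in the sequence. Salt, including ammonium acetate, screens their attraction, which can open the chain and deplete the low charge states. If you have such stretches, try 20 mM with no added NaCl. Not every chain responds this way, so compare the share of compact 7+ and 8+ with that at 100 to 200 mM. Confirm the pH is near 7, and if needed try 10 mM imidazole or a little triethylammonium acetate to lower the charge.
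- Check the method, since peptide settings can pass the routine check yet transmit poorly at m/z 2100 to 2450. Load a native protein method and check the quadrupole profile, RF and gas pressures. Native myoglobin is a quick test: if its 8+ also vanishes on isolation, the instrument is responsible. Open the window wide, centre it on the observed peak and narrow it gradually.

If the counts stay low, run the ramp without isolation and extract each charge state afterwards. That works well for a clean sample, provided higher states aren't losing charge and feeding into yours.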